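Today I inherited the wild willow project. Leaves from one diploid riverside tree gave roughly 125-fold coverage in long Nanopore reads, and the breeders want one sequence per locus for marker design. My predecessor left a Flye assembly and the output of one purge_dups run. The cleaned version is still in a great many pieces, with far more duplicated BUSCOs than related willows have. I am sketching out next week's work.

The usual first move would be a harsher purge followed by scaffolding. That might reduce duplication, but I would still be using contigs that broke wherever the tree's two haplotypes diverged. I need to change what the assembler sees.

So the flagged haplotigs become my read filter. I will run LAST and last-split against primary contigs and haplotigs together, giving each read segment one home. Reads belonging to haplotigs go, while the others stay, even if unmapped. For split reads, I will try dropping those with most aligned bases on haplotigs, although that rule is untested. Then Flye starts over, and I keep flagging, filtering and rebuilding until purge_dups comes up empty.

Filtered stretches will have around 60-fold depth. That is enough to assemble, but I must reread the histogram and adjust the cutoffs on every pass.

I must also keep every assembly, since the final one need not be best. After excluding any that lose completeness, I will weigh N50 against duplicated BUSCOs and polish my choice. It will be a mosaic, which suits the breeders. The supporting experience comes from tunicates, so it has to beat my predecessor's version.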